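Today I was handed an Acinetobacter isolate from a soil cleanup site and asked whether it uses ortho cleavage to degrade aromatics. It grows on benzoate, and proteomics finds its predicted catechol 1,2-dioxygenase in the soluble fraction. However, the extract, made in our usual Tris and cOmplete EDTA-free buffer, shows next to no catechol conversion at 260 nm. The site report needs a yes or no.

I cannot write "no" yet. Our inhibitor tablet can all but silence a yeast version of this enzyme; whether it affects this bacterium needs checking. I will make cold extracts from one fresh harvest, with and without the tablet, using no EDTA. I will measure immediately and freeze nothing, because storage could create another false negative. Then I will spike some tablet-free extract, reproducing our usual dose and timing. Recovery followed by loss on spiking would implicate the tablet. Missing iron or mistaken annotation deserves attention only if omission fails.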